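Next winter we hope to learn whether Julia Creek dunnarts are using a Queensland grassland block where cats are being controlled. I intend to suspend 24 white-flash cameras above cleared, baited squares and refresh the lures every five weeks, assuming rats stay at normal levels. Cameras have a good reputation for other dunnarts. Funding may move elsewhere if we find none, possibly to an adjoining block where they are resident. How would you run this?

Most people would put out the cameras and trust their record with related species, but success with relatives does not tell you the rate for this one. Your setup can confirm Julia Creek dunnarts about an order of magnitude less often than box traps, so you could withdraw protection from an occupied block.

My bet is that species simply take to the devices differently. I have a hunch about the flash or the bare squares, though I wouldn't be surprised if tired bait or season played a part.

Other teams' results are a mixed bag, so see for yourself next door. Switch between traps and cameras in short runs, with bait equally fresh, and count uncertain photographs both in and out. Work out p as independent target detections per working trap-night, then choose n trap-nights so that 1 − (1 − p)^n reaches, say, 0.95. Allow extra, since your block may hold fewer animals.

Should rats erupt and swamp the traps, cameras would be my first try. Otherwise, schedule repeated box trapping before anyone moves the money.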